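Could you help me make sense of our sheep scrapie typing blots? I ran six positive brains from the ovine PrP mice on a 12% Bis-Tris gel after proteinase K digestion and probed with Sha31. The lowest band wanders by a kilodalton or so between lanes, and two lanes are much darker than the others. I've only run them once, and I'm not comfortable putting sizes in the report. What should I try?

Uneven loading is my best bet, because heavy bands spread and distort the apparent size. I'd leave sizes out until you have repeated it.

- Dilute the two dark samples about threefold and tenfold, and use unsaturated exposures.
- Redigest all six with equal tissue equivalents and fresh proteinase K, since incomplete digestion leaves larger fragments.
- Rerun in a different order at about 150 V in fresh buffer, avoiding the edge lanes and including classical scrapie and BSE controls. A shift that follows lane position is a gel artefact.

If a difference follows the same brain across two runs, probe a parallel blot with P4 or 12B2. A lower band with weak binding suggests a real difference, which ovine PrP mice can produce even from classical scrapie, probably by selecting a minor CH1641-like component. BSE still needs excluding in that case, and band size alone can't do it. Report each brain's mobility relative to the controls.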